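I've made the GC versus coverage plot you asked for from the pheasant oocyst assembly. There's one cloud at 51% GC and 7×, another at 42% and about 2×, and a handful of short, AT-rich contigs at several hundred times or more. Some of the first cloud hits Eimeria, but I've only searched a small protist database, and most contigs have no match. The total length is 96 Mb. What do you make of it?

My best bet is that the 51% cloud is Eimeria, the 42% cloud is pheasant, and the AT-rich contigs are the parasite's mitochondrion and apicoplast, which are present in many copies. The missing hits don't worry me yet, because pheasant Eimeria are poorly represented in databases and a protist search can't recognise bird or bacterial DNA.

However, 96 Mb is too much for one Eimeria, where I'd expect roughly 40 to 70 Mb. Host fragments probably explain the excess, so add up the length of each cloud separately. If the first alone is still too big, it may hold more than one Eimeria species, which is common in field samples, or bacteria such as E. coli, which has almost the same GC content.

To sort that out, align the contigs to the pheasant genome with minimap2, run DIAMOND blastx against a broad protein database, and colour the plot by taxon in BlobToolKit. Search the AT-rich contigs against nt too. The mitochondrial genome should be about 6.2 kb and is your best route to an identification, with clearly different cox1 versions pointing to a mixture. Then remove reads that are confidently host or bacterial and reassemble. Keep the unmatched ones, since many will be parasite.

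The main limitation is depth. At 7× the assembly will be fragmented and incomplete however well you filter, so expect a modest score from BUSCO's coccidian set. Check that the figure comes from mapped reads, as the k-mer coverage in contig names reads lower.

For a decent draft you'll want 30 to 50×, or about five to seven times your present data. If most reads belong to one Eimeria and duplication is low, just sequence this library deeper. If host or bacteria dominate, bleach and wash more sporulated oocysts before breaking them, and make a new library. If those oocysts are fresh, about five weeks agitated in 2% potassium dichromate at room temperature beforehand may also help, probably by letting foreign DNA decay. Check the parasite fraction with a shallow run. If you only need an identification or a mitochondrial phylogeny, you probably have enough already.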